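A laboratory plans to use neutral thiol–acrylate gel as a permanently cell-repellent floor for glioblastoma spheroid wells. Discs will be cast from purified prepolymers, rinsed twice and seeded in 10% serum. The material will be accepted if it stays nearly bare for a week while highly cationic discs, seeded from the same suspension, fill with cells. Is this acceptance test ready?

An unhealthy cell suspension could leave any surface bare, but the cationic discs would expose that. The weakness is that a lack of growth will be credited to a freshly made, scarcely washed material. Removable leftovers can mimic a lasting property, and a positive control that tolerates them gives no warning.

The cationic discs are such a control. The neutral floor could pass, then begin accepting cells as medium changes clean it.

Rinsed thiol–acrylate gels can resist colonization even when their prepolymers were purified, probably because residues leach out, and high charge conceals this. Before running the test, add discs of both kinds dialyzed for several days against plenty of water, replaced daily. Disinfect them for an hour in 70% ethanol, include ethanol-only controls, wash three times in sterile PBS, and seed beside the rinsed set. Accept the neutral material only if it also stays bare after dialysis.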